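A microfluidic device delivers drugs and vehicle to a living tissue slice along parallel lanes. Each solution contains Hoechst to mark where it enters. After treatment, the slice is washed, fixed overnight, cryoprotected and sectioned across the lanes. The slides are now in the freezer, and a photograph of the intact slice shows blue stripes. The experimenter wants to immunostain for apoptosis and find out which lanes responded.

**1. How do the stripes arise, and will they last?**

Hoechst labels the nuclei it reaches in living tissue. That pattern can survive fixation and sectioning, yet spread to every nucleus when a section is wetted, probably because leftover dye enters cells that are now permeable. Routine staining can therefore widen or erase the stripes, even without DAPI.

**2. How should the lanes be recorded?**

Image them before adding any liquid. Warm the slides in a closed container with desiccant, air-dry them in the dark, and capture the dye and tissue outline without mountant or coverslip. Check the bands against the device spacing and the photograph. The spreading is known only qualitatively, from tumor slices, so image a spare section before and after wetting.

**3. How is apoptosis assigned to a lane?**

Immunostain the same section and align it to its dry image by edges and holes, never by the apoptosis signal. Transfer the lane centers, divide stained area by tissue area in strips of equal width and depth, and compare drug with vehicle.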